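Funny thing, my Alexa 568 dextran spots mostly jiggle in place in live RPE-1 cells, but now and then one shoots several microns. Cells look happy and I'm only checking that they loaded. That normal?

Yes, that's normal. Dextran ends up in endosomes and lysosomes, which spend much of their time jiggling locally and occasionally get pulled along microtubules by dynein or kinesin. Those runs often reach a micron or more per second and can go either towards or away from the nucleus.

If you see distinct spots inside the cells with little diffuse cytoplasmic signal, they have loaded and you can carry on. Just keep the check brief and the light low, since prolonged illumination can damage dye-filled lysosomes.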